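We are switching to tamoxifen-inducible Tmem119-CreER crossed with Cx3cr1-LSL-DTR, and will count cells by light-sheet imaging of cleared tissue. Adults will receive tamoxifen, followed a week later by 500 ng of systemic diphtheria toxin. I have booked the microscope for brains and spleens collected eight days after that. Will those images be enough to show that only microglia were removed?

They will not. Lung interstitial macrophages keep expressing Tmem119 and Cx3cr1 in adulthood, so tamoxifen may switch on their receptor too. With constitutive Cre, they vanish within a day at roughly tenfold less toxin than reduces microglia, then return within about a week.

Use an organ-wide expression atlas to choose what else to image alongside brain and lung. Compare 0, 50, 150 and 500 ng at one, three and seven days, including dosed littermates without the receptor. Stain to distinguish interstitial from alveolar macrophages. This will show whether the dose gap also holds in your inducible line.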